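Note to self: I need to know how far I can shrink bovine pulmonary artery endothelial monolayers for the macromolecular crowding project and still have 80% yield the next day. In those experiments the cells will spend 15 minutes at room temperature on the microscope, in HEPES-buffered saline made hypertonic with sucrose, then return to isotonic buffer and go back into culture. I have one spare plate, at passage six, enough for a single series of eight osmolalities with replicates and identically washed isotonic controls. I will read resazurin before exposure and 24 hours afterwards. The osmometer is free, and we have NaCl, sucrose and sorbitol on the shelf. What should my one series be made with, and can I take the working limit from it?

My real exposure is fifteen minutes in sucrose at room temperature, followed by an abrupt return to isotonic buffer. With one plate, I need to know whether anything would justify testing a different solute.

Water should leave cells this thin within seconds to a minute, so they will spend nearly the whole exposure shrunken. At 600 milliosmoles per kilogram they lose about half their osmotically active water, and at 1,200 about three quarters. Recovery by ion uptake takes tens of minutes even when warm, so I expect little compensation or swelling overshoot afterwards.

Sucrose barely crosses membranes. It can accumulate through pinocytosis and swell lysosomes, but that takes hours, and cool, hypertonic conditions suppress uptake. Its viscosity rises only two or threefold at the concentrations I need, which hardly delays exchange during washing. Neither effect argues for a substitute.

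NaCl would change ionic strength and the gradients driving volume recovery, so its limit might not transfer. Sorbitol would probably behave much like sucrose, but I would gain nothing for the added assumption. Any injury peculiar to sucrose belongs in my measurement anyway.

Resazurin reports metabolism as well as cell number, but after twenty-four hours a brief metabolic disturbance should largely have faded, while detached or dead cells will be missing. Survivors might divide once, which is legitimately part of next-day yield. Dividing each well by its own starting signal, then by the same ratio in washed controls, handles seeding differences, growth and washing losses.

I will make the series with sucrose in the same HEPES saline, using eight levels from about 400 to 1,400, and take as my limit the highest level before replicates begin falling below 80%. I will measure each solution on the osmometer, since concentrated sucrose is nonideal, and inspect the wells before the final reading to confirm that signal matches coverage. I am reasonably sure that limit will hold at similar passage and confluence.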